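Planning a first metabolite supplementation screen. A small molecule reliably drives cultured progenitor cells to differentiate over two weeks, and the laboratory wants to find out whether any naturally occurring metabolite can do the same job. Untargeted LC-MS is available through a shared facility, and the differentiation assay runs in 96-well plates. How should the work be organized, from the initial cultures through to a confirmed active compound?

Use LC-MS to nominate candidates, then let the differentiation assay choose among as many as you can afford. First confirm that the assay separates drug from vehicle reliably, ideally with a Z-prime near 0.5 or better. If possible, include a related compound that reaches its target but doesn't drive differentiation, to expose irrelevant drug responses.

Grow five or six independent cultures per condition and sample at roughly 6 hours and days 1, 3 and 7, since late changes mostly describe differentiated cells. Agree on input with the facility, typically a million cells. Save the medium, rinse quickly, extract in cold 80% methanol, and count parallel wells. Request HILIC and reversed-phase runs of cells and medium with randomized order, blanks and pooled QCs.

Choose 30 to 100 candidates, favoring early changes unique to the active drug, up or down, then their pathway neighbors, and verify identities against standards. Decreases often reflect consumption but may mean export of an active signal, so check raw medium data without an intensity threshold and promote candidates that rise there.

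Screen in triplicate at 1, 10 and 100 µM, going into the millimolar range for abundant polar metabolites. Redose at each feed, include drug and matched vehicle on every plate, and score differentiation and cell number. Fill edge wells with PBS, because two weeks of evaporation distorts results. Test depleted metabolites both alone and for blocking the drug.

Confirm hits with fresh material, a full dose response, three independent cell batches and a functional readout. Then check uptake and whether blocking synthesis weakens the drug's effect.

If LC-MS time is scarce, screen a commercial metabolite library directly. If conditioned medium works without residual drug, fractionate that instead.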